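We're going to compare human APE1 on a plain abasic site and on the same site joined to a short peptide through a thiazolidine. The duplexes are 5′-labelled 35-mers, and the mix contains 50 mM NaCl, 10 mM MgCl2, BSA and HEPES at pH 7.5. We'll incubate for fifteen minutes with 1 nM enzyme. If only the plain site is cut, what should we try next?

Notice that your altered substrate has to perform in a mix designed for the unaltered one. Whenever candidates have different working ranges, a common protocol shortchanges whichever is further from its own. Cell fusion assays show this with a truncated receptor, whose rescue by a peptide looks feeble on the intact receptor's schedule, probably because it assembles more slowly. Your adduct is similarly disadvantaged, and you could end up reporting that the peptide blocks APE1 altogether.

Change the buffer first, because even micromolar enzyme barely cuts this adduct in yours. Use 30 mM HEPES at pH 6.8 with 0.1 mM MgCl2, and check that carried-over EDTA isn't removing that little magnesium. Lowering magnesium matters more than lowering pH, an observation that remains unexplained.

Use about 20 nM APE1 at 30°C, and sample at 0, 5, 10, 20, 30 and 40 minutes beside an enzyme-free control. More enzyme won't hurry it. Measure loss of the adduct band itself, since contaminating plain sites give the same 5′-labelled product. Finally, move the label to the 3′ end, where true incision gives a fragment slowed by its attached peptide.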